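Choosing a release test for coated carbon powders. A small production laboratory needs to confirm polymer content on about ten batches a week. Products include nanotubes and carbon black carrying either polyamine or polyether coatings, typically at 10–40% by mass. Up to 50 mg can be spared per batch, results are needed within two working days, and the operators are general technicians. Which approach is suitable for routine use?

Use thermogravimetric analysis (TGA) under nitrogen. It handles both coating families, suits the 10 to 40% range, and needs little sample preparation. At about two hours per run including cooling, ten batches in duplicate is manageable, especially with an autosampler.

A sensible starting method is as follows.

- Take about 10 mg from a well-mixed sample, handling dry powder in a ventilated enclosure.
- Purge thoroughly, since residual oxygen can burn carbon and inflate the result. Polyamine-coated oxidised nanotubes may burn along with their coating at temperatures where bare tubes are stable, so a blank cannot be relied on to correct for this.
- Hold at 100 to 110 °C for 20 minutes to establish dry mass, then heat at 10 °C/min to 600 °C.
- Run the uncoated carbon and pure polymer identically, repeating for each new raw material lot. Oxidised carbons lose mass themselves, and some polymers leave char.
- Calculate the polymer fraction as (product loss minus carbon loss)/(polymer loss minus carbon loss), all on a dry basis.

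Validate each product with known mixtures at 10, 25 and 40%, and set duplicate limits from those results. Agreement within about one percentage point is a reasonable initial target. Mixtures may not decompose like real coatings, so also check a few batches of each polyamine product by nitrogen analysis. Run a retained reference batch weekly, and put the calculation in a locked spreadsheet.

The alternatives are better in particular circumstances.

- Combustion nitrogen analysis is preferable for polyamines when the carbon's own mass loss is large or variable, or when TGA fails that check. It cannot measure nitrogen-free polyethers.
- Contract TGA avoids buying an instrument, provided the laboratory guarantees your turnaround, although at around 500 batches a year ownership is likely to pay.
- Weighing before and after heating in a nitrogen-purged tube furnace is a cheaper fallback, but needs a 0.01 mg balance and most of your sample. An ordinary air muffle furnace risks burning the carbon.

TGA measures total polymer, including any that is unbound, and can count high-boiling solvent too. If the specification concerns attached coating, add a fixed washing and drying step before testing.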